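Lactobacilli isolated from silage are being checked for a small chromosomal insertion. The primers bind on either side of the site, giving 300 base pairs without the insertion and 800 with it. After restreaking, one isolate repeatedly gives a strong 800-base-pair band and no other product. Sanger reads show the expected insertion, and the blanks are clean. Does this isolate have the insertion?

The primers flank the site, so the isolate's chromosome amplifies either way. Trace DNA misleads when a noncarrier offers no template, leaving stray copies to generate the entire band.

Suppose this isolate lacked the insertion. With G genomes and T stray copies, the long-to-short product ratio after c cycles would be about (T/G) × (E_long/E_short)^c, where E is the amplification factor per cycle. T/G is tiny, and longer products generally amplify no better, so the short band would dominate. It is absent. Score the isolate as carrying the insertion, without qPCR.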